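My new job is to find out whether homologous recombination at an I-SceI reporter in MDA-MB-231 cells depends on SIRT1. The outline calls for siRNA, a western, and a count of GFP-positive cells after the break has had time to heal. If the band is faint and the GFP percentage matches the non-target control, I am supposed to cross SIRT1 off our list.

What would I need to cross it off? I would need repair to have happened without SIRT1 at the break, and the western can't tell me that. In this cell background, a strong knockdown can leave substantial SIRT1 ChIP signal at an I-SceI cut, with recruitment simply smaller or slower.

So I need extra dishes for chromatin. One harvest could miss a late peak, so I'll start with uninduced cells and 0, 4, 16, 24 and 48 hours after the nuclease pulse, for both siRNAs. I'll fix with disuccinimidyl glutarate and then formaldehyde, sonicate, and split each sample. One part goes to SIRT1 and acetyl-p53 blots. The other goes to SIRT1 and H4K16ac ChIP near the cut, normalized to input, so I can read occupancy and the local substrate alongside repair.

I'll accept equal GFP counts, within their precision, if control cells clearly recruit and knockdown cells never do. For lingering recruitment, my first try would be a degron with the ChIP repeated. SIRT1 stays on the list as unresolved, and I'm ordering both ChIP antibodies today.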